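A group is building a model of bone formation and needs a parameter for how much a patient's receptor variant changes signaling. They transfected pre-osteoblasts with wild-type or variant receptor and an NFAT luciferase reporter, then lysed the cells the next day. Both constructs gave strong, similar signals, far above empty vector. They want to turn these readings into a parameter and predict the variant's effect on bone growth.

Both receptors are active and were overexpressed for a full day, so the readings may reflect the pathway's ceiling.

As an illustration, write induction as F = 1 + Mx/(K + x), where M is the maximum increase, K is the half-saturating input, and x is potency multiplied by accumulated receptor exposure. When x is small, F − 1 is proportional to potency. As time or dose raises x, F approaches 1 + M for either receptor. A threefold difference can vanish, and the model would wrongly predict normal growth.

Therefore, reduce x. Lyse about 9 hours after transfection, using 100 ng each of receptor and reporter plasmid per well of a 24-well plate. Alternatively, titrate receptor plasmid at 24 hours in twofold steps from 6 ng, holding reporter and total DNA constant.

Calculate F against time-matched empty vector. Take F(variant)/F(wild type) where both exceed baseline, both still rise, and immunoblots show equal abundance. Carry that ratio forward with its time and dose. Evidence for 9 hours is limited, so confirm the window in these cells.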